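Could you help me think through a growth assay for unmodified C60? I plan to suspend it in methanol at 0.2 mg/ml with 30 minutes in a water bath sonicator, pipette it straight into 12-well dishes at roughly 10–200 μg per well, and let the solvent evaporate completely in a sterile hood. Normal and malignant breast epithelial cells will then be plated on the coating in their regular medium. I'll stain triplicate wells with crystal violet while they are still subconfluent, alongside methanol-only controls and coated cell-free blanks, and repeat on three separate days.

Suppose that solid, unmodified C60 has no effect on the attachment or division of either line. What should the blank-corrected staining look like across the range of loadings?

My first question is whether the cells would really meet unmodified C60. Sonication can generate radicals, but a bath delivers modest power, methanol vapour cushions bubble collapse, and C60 is so poorly soluble that nearly all of it stays inside solid particles. To matter, the treatment would have to produce enough of a biologically active derivative to alter growth. Thirty minutes should mainly break up clumps, with at most trace surface chemistry, so I would not expect that.

Next I wonder about the stain. C60 is dark and can adsorb some crystal violet, so background may rise with loading. However, 200 μg over roughly 3.8 cm² amounts to an average thickness of only about 0.3 μm, deposited as scattered aggregates, and the coated blanks measure that contribution. An error would remain only if cells substantially changed how much material survived washing or bound dye, and that should be small beside the signal from a well-grown culture. I would give the blanks the same loading, medium incubation and washes, and read the extracted dye free of particles.

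Since the wells are subconfluent, a growth plateau should not conceal differences, and the methanol is gone before plating.

I would therefore expect essentially flat blank-corrected staining from 10 to 200 μg, at about 100% of each line's own methanol-only control, within ordinary scatter. The normal and malignant lines may give different absolute absorbances, and the raw readings may creep upward with loading, but neither line should show a dose trend after correction.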